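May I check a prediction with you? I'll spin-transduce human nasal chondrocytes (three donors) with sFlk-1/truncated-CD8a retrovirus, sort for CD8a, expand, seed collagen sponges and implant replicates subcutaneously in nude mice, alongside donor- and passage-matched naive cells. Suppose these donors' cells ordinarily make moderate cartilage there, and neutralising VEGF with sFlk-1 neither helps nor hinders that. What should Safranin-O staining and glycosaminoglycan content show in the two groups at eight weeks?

If VEGF neutralisation makes no difference, the remaining distinction is that one group has been transduced and sorted. Could that handling cost the cells their ability to make cartilage? It would have to leave a lasting change across much of the population. Spinning and sorting are brief stresses, followed by recovery during expansion and eight weeks in the mouse. Truncated CD8a lacks its signalling tail, and integration sites will vary across a polyclonal pool, so no single insertion should matter. The main thing that erodes chondrogenic capacity is time spent dividing in monolayer, and matching passages within each donor keeps that roughly equal. I wouldn't expect the handling to shift the result appreciably.

So both groups should make moderate cartilage at eight weeks. You should see similar, probably somewhat patchy, orange-red Safranin-O staining around rounded cells in lacunae, with some paler fibrous areas. Donors may differ from one another, but within each donor, glycosaminoglycan content should be about the same in the sFlk-1 and naive constructs.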